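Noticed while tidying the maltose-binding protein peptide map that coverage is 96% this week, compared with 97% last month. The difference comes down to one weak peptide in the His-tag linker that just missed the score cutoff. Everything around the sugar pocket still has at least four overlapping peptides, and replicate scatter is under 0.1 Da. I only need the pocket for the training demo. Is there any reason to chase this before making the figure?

No, go ahead and make the figure. Weak peptides near a score cutoff routinely drop in and out between runs, and one in the His-tag linker has no bearing on the sugar pocket. At least four overlapping peptides and scatter under 0.1 Da give you ample support for the demo.

Leave the cutoff where it is and report this week's 96%. If the linker appears in the figure, color the uncovered residues gray so that nobody reads missing data as unchanged exchange. When mapping onto a structure, remember that the tag may offset your residue numbering.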